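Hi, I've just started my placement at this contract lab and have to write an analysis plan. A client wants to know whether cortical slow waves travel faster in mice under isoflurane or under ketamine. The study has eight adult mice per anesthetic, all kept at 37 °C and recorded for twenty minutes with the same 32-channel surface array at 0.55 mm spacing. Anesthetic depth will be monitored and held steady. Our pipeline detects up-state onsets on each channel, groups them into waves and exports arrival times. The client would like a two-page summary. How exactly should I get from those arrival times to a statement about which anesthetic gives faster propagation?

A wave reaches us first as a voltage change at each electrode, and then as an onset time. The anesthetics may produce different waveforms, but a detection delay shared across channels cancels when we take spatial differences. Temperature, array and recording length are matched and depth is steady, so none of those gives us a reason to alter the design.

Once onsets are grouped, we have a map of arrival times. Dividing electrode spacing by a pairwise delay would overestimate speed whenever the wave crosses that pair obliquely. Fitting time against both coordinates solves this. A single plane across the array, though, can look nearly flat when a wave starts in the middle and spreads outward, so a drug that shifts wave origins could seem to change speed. Between one electrode and the next, a front crosses 0.55 mm of cortex where it may bend, split or meet activity starting elsewhere. We receive only an onset at each end. Slopes pointing different ways within that stretch have already partly canceled before we fit anything, so even small neighborhoods can make a tangled wave seem smooth and quick. Would that error be equal under both drugs? We could expect so only if their fine structure were similar, and neither matched hardware nor a high R-squared tells us that.

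The argument stops short of saying which drug is favored or by how much. On the limited experimental evidence available, isoflurane appears to gain more, enough to change places with ketamine. Finer recordings of both, reanalyzed at increasing spacings, would show whether that applies here.

We'll fit three-by-three neighborhoods, take median gradient magnitudes per wave and per mouse, invert them, and compare log speeds with Welch's t-test. The summary will rank only apparent speed at 0.55 mm, giving the ratio and its interval, and explain that unresolved wave complexity could put actual propagation speeds in the opposite order.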